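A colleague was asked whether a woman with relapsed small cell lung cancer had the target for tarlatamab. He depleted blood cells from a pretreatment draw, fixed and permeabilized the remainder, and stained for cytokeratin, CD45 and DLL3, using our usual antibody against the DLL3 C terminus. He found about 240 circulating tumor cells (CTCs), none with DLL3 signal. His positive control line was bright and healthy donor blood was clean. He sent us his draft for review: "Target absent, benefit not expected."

Most people would first recheck the controls and score another slide, but neither would test this conclusion. His antibody recognizes DLL3's cytoplasmic tail, while tarlatamab binds outside the cell. Altered splicing can apparently change the tail and spare the drug's site, so a tumor with plentiful negative CTCs may still respond. Additional cells would be missed for the same reason, and the control line says nothing about this woman's splicing.

We asked him to replace the draft with: "DLL3 cytoplasmic epitope not detected on CTCs. Extracellular domain not assessed; tarlatamab binding undetermined. Low expression is possible, but a splice variant retaining the drug's site is not excluded."

He should next stain a second pretreatment aliquot for the extracellular domain, ideally without permeabilization. The antibody should match the drug's site as closely as possible and be validated with his fixation. From reserved cells or another pretreatment draw, he should also amplify and sequence the transcript's tail-encoding region alongside the positive line. Total transcript counts cannot separate isoforms.

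When scoring, he should include CD45-negative cells that carry DLL3 alone, since many positive CTCs lack cytokeratin. He should set background from donor blood and divide positive CTCs by all CTCs. The provisional 25% cutoff needs revalidation with the new antibody.

Extracellular signal together with altered tail splicing would support a false negative. Two negative stains and little transcript would support low expression in the sampled cells, although other tumor sites could differ.

Our review noted that evidence for the splicing explanation is thin and that these checks are not clinically validated. A low score remains unfavorable on average, but his slide alone should not cost her the treatment.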